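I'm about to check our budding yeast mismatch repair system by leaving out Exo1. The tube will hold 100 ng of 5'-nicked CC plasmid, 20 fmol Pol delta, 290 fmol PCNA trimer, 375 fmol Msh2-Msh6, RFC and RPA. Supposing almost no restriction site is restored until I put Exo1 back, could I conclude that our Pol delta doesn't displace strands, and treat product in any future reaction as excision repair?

You would be judging an enzyme while something else draws on a factor it needs. A process short of a shared resource can look altogether absent. Microbiologists meet this when crowded fungus hardly responds to a diffusing bacterial inducer, possibly because there is too little per cell, and they wrongly infer that contact is required.

In your tube, both Pol delta and Msh2-Msh6 call on PCNA. An empty lane would underrate the polymerase, and later, with less Msh2-Msh6 or more PCNA, you could mistake its displacement product for repair.

Near-zero yield is expected at your ratio of about 1.3 Msh2-Msh6 per trimer. Msh2-Msh6 suppresses displacement through its PCNA interaction, plausibly by competing, whether or not it can bind the mispair. Exo1 or Rad27 then brings product back. To see what your polymerase can do, omit both Msh2-Msh6 and nuclease, and look for one normal fragment and one retarded by its flap. Also raise PCNA above Msh2-Msh6 in the nuclease-free tube, which should restore product. Repeat that nuclease-free control whenever you change the ratio.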